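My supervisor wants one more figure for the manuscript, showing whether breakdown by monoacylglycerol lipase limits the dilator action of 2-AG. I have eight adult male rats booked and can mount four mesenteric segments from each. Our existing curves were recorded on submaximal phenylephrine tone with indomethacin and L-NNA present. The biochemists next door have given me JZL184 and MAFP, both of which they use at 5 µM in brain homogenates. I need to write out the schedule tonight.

The decision that matters most is how much inhibitor to use. A homogenate has no contraction to lose, but my arteries may relax to JZL184 above 300 nM or MAFP above 30 nM. At 5 µM I could mistake that for potentiation, or have hardly any tone left to work with. More phenylephrine would leave the confound in place. Since both drugs bind covalently, I can let time do the work.

I will therefore start with 300 nM JZL184 or 30 nM MAFP for 40 minutes. Those limits rest on little evidence, so I will first compare each drug with vehicle in contracted segments, without 2-AG, over the time a curve takes. If the drug lowers tone, its concentration comes down.

Next I will add 2-AG cumulatively from 1 nM to 10 µM. Percentage relaxation is 100 × (contracted tension − current tension)/(contracted tension − baseline tension). I will compare pEC50 values if the curves plateau and areas under the curves otherwise. I want to see enhancement with both drugs, as MAFP also inhibits other hydrolases.

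For specificity I need anandamide curves, which neither drug should enhance. For the pathway I will use 3 µM capsazepine, or 10 µM capsaicin for 30 minutes and then washout. Either should almost eliminate a response carried by sensory nerve TRPV1. Arachidonic acid, the hydrolysis product, also relaxes these vessels above 1 µM, but that effect survives capsaicin.

What if I see no enhancement? Before raising anything, I will incubate longer or check the enzyme. That means giving arterial homogenate 1 µM deuterated 2-AG for 20 minutes and measuring remaining 2-AG plus 1-AG by mass spectrometry. Little should be left unless the inhibitor is working.

Even a positive result will not show that inhibition was complete or that 40 minutes is optimal. If I change constrictor or vessel, I must repeat the tone check.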